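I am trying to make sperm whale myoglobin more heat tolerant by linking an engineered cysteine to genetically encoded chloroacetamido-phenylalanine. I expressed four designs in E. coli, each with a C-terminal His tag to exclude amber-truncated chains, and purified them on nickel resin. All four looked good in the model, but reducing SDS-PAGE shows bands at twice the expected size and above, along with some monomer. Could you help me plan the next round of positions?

All four designs carry a His tag and went over nickel resin. With this electrophile, that route can give dimers and oligomers even at good staple sites, so new positions could fail the same way. Retest the ones you have without the tag.

1. Insert a TAA stop before the tag. This is the change that matters most, because cleaving the tag later may come after chains have joined.
2. Express the proteins and lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. Mild acidity should also slow thiol reactions.
3. Load clarified lysate onto SP Sepharose Fast Flow. Elute with a linear gradient to 500 mM NaCl in the same buffer over 60 minutes at 1 mL/min.
4. Check fractions for truncated chains, pool the clean ones, and concentrate with a 10 kDa filter.
5. Incubate overnight near pH 8.5 so that remaining staples can close.
6. Exchange into 50 mM potassium phosphate, pH 7.0.
7. Run SDS-PAGE beside the unstapled parent. Long-range staples migrate faster, so estimate stapled, parent-like and dimeric fractions by densitometry. Confirm closure by a 36 Da mass loss.
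8. Remove leftover dimer on Superdex 75 in the pH 7.0 buffer. A usable design may still contain about a quarter dimer before this step.
9. Measure melting temperature, heme retention and activity. A complete staple can fail to stabilize and can cut activity as much as tenfold.

Only then decide which positions to replace.

The evidence for the tag effect is qualitative and limited to myoglobin, and it does not separate tag, resin and buffer. Histidines might attack the electrophile, or crowding on the resin might favor reactions between chains. Running your old and new preparations on one gel will show whether the route matters for your designs.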